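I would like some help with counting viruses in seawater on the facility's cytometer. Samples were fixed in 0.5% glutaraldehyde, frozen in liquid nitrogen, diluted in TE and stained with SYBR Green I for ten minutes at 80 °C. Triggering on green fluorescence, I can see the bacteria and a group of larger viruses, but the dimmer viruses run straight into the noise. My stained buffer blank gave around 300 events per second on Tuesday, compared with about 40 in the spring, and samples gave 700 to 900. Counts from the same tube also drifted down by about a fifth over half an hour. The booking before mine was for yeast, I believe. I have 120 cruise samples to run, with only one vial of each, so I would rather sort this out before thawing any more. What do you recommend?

My best bet is a dirty fluid path, with stained residue from earlier users raising the background. Noise alone could hide your dim viruses, so keep the vials frozen for now.

Run fresh 0.2 µm filtered water, unstained TE, then stained TE. If the first two are noisy, ask the facility to run bleach, detergent and a long water rinse, replace the sheath and check its filter. If only the stained blank is high, suspect the reagents, though dye can also light up residue in the lines. Make fresh autoclaved TE, filter it at 0.02 µm, and spin down a new SYBR aliquot, using a final 1:20,000 dilution of the commercial stock. Aim for your spring blank at the same settings.

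The drift could be background washing out, fading dye or changing flow. Run a blank before and after a repeat series, and check flow by weighing. Stain small batches, cool for five minutes in the dark and read at a consistent interval, for one minute at 200 to 800 events per second.

Prove all this on spare fixed seawater before starting, ideally booking the first slot after cleaning. Then thaw a few vials at a time, with regular blanks and a reference aliquot daily. If the dim group still won't separate, use another cytometer or count on 0.02 µm Anodiscs by epifluorescence.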